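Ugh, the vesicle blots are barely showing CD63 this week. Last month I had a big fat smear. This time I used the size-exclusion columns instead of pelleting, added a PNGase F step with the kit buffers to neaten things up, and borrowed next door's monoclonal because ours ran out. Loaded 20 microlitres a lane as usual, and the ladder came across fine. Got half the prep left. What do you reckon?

My bet is the DTT in the PNGase F kit's denaturing buffer. Many common CD63 monoclonals need intact disulfides, so reduction wipes out the signal even if your loading buffer is non-reducing. Skip the digest, since a smear is normal for CD63, or denature in SDS without DTT and add NP-40 to 1% before the enzyme.

There are two other good suspects:

- The columns may have diluted your vesicles. Twenty microlitres of eluate can hold far less than the same volume of resuspended pellet. Concentrate 10 to 20 times in a 10 to 100 kDa regenerated cellulose spin filter, and load by equivalent starting volume.
- The borrowed antibody may need different conditions. Check that it recognises your species and matches your secondary, and ask next door for their dilution and a lysate that works.

One gel should sort it out. Concentrate about half of what's left and run it undigested, split between non-reducing sample buffer and the same with DTT. Alongside, run 20 microlitres of unconcentrated prep and a positive control, both non-reduced. Last month's pellet is ideal, but 20 micrograms of cell lysate will do. Heat at 70°C for ten minutes, and leave an empty lane or two beside the reduced sample, because DTT diffuses.

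If the smear returns only without DTT, it was reduction. If the concentrate is strong and the neat prep faint, dilution is contributing. If even the positive control is blank, suspect the antibody or detection and reorder your old clone. If only the control works, dot blot any saved column fractions to find the vesicles, and go back to pelleting if recovery was poor.

If you want to keep the digest, try the DTT-free version on spare lysate with and without enzyme. PNGase F converts glycosylated asparagines to aspartate, so a clone whose epitope spans one may still lose its signal.

Before you start, look at around 25 kDa on a long exposure of this week's blot, since that's where deglycosylated CD63 lands. You can also reprobe it for syntenin or TSG101, which tolerate reduction. A good band tells you the vesicles were there without spending any prep.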